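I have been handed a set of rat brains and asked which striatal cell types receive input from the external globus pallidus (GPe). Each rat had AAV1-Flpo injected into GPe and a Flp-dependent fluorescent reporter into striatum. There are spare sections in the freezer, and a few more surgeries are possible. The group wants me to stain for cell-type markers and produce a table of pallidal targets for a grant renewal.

I should first compare the labeled cells' distribution with those of GPe terminals and retrogradely traced neurons. AAV1 also travels backward, so my table could otherwise describe cells that project to GPe. That projection is massive, but judging by its size could make me discard good material. In rat GPe, AAV1-Flpo at 7 × 10^12 vg/mL appears to label mainly striatal recipients. Other labs have mixed results, so I need to check ours.

Where do the routes disagree? GPe boutons are roughly five times denser in matrix than in striosomes, while GPe-projecting cells are equally dense in both. That gives me a plan.

1. I will check the records for titer, a week between injections, and more than two weeks of reporter expression.
2. Comparison rats need 5% FluoroGold at the same GPe site, at least four days before perfusion.
3. I will label GPe axons separately and confirm that their boutons contain VGAT rather than VGluT1 or VGluT2, since motor cortical and thalamic axons also favor matrix.
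4. I will outline striosomes by mu-opioid receptor staining, pairing each with an equal area of adjacent matrix inside the reporter's spread.
5. From soma counts, I will calculate matrix/(matrix + striosome) for each rat.

A viral fraction near FluoroGold's, which should be about half, would suggest retrograde labeling and put the table on hold. A strong shift toward the bouton pattern would let me proceed.

Treating every labeled striosomal cell as retrograde gives a rough contamination ceiling of (1 − viral fraction)/(1 − tracer fraction). Any cell type rarer than that could be entirely contamination. I am assuming that retrograde AAV1 samples cells as FluoroGold does and that the reporter works equally in both compartments, so I will also check that a constitutive reporter with the same capsid labels striosomes.

My table will say "putative GPe recipients," because proving individual connections takes optogenetic recording.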